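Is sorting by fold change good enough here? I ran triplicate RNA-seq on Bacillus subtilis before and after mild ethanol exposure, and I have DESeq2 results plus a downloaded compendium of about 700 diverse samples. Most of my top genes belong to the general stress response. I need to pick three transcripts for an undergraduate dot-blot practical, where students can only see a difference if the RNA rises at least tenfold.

The tenfold requirement settles it: you need a large actual change, so sorting by fold change is right.

A list full of stress genes would deserve another look if you were asking which pathways respond unusually strongly to ethanol. Some bacterial genes swing widely under many conditions, a property called transcriptional plasticity, and they can crowd out constrained genes whose small shifts are exceptional. For that question, you would estimate plasticity from your compendium and regress it out before ranking.

Your blot, however, responds only to the amount of RNA. A habitually variable transcript that rises thirtyfold will serve well, whereas a normally steady one that doubles will show the class nothing. Adjusting could put the second above the first.

Keep upregulated genes with adjusted P < 0.05 and log2 fold change comfortably above 3.32, which corresponds to tenfold. Sort them in descending order, and favor those with consistent replicates and plenty of RNA after induction. Then try your three choices on a blot before the practical.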